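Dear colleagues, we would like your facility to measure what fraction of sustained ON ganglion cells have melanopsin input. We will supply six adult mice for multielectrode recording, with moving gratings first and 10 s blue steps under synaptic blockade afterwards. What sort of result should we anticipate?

Thank you. Your design infers an input from a response that has requirements of its own, and such measures tend to run low. In plant roots, a membrane lipid can surge without attracting its fluorescent sensor, possibly because other proteins compete for it.

Here, melanopsin must generate spikes without synaptic support. Blockade can miss two thirds of putative melanopsin cells, probably the weaker non-M1 types, so your fraction may be misleadingly small. Labs report differing results, so please include melanopsin knockouts and check with a second classifier.

Before drugs, we would interleave 10 s melanopsin-high and melanopsin-low steps, equal for cones and both saturating rods. Units pass if the high spectrum increases late firing without similarly increasing onset firing. Count those passing either this test or blockade, because few may pass both.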